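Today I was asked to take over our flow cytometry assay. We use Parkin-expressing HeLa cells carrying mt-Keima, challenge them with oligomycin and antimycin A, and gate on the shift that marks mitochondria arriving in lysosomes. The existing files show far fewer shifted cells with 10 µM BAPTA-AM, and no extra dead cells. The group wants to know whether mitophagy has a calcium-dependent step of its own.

What does a cell need to enter that gate? It must tag mitochondria, enclose them in autophagosomes and deliver them to lysosomes. The last two steps rely on shared machinery, and 10 µM BAPTA-AM can suppress general autophagy. Neither a mitochondrial reporter nor a viability stain will reveal that. My main job is therefore to find a concentration that leaves autophagy running.

First, I'll fix a short challenge, around 3 h if that gives enough signal, with the chelator present. I'll compare vehicle with 2.5, 5 and 10 µM, loading identically for blots and cytometry.

Next, I'll prepare paired wells at every concentration, both challenged and unchallenged. One of each pair gets 200 nM bafilomycin A1 for the last 2 h. After blotting and correcting for loading, I'll calculate flux = LC3-II with bafilomycin − LC3-II without it. I need the subtraction because a strong band could mean either more production or less degradation.

Then I'll discard any concentration that lowers flux relative to its matching vehicle, however good its cytometry looks, and measure the Keima shift at those remaining. If none reduces the shift, chelation cannot answer the group's question.

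If an effect survives, I'll image fragmentation, Parkin recruitment and perinuclear clustering live to locate it. I'll also try equimolar EGTA-AM, which binds calcium with similar affinity but much more slowly. Inhibition by BAPTA alone would suggest fast, local signals, though off-target action would remain possible. For independent support, I'll silence the mitochondrial calcium uniporter or all three IP3 receptors together, since single isoforms can cover for one another.

My best guess is 5 µM, which can inhibit mitophagy without detectably impairing flux in Parkin-expressing RPE1 cells. That is thin support for HeLa, so I'll repeat my blots and check how much flux loss the confidence intervals still allow.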